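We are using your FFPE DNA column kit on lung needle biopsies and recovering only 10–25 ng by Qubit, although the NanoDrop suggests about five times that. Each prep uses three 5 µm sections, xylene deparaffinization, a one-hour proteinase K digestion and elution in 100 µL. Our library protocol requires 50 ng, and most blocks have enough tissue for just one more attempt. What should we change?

Put more tissue through one column, digest it longer and elute in less volume. Trust the Qubit, since NanoDrop also counts RNA, single-stranded DNA and contaminants. Three thin needle sections may simply contain too few cells.

First check that 10–25 ng is the total yield, meaning concentration multiplied by the full elution volume. Then try the following on expendable blocks of similar size and age:

- Use the equivalent of eight to ten 5 µm sections if available. Have a pathologist confirm the remaining tumor content, and cut everything in one session to avoid refacing losses.
- Protect the pellet, which is easily lost during xylene and ethanol removal. Spin at full speed and aspirate with a fine tip, or use a compatible deparaffinization solution that needs no pelleting. Let residual ethanol evaporate.
- Digest overnight at 56°C with shaking. If tissue remains, add fresh proteinase K for another hour or two.
- Keep the kit's crosslink reversal step, typically one hour at 90°C. Going hotter or longer costs double-stranded DNA.
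- Dry-spin the column, apply 25–30 µL of buffer to the membrane center if the kit permits, and wait five minutes. Spin into a low-bind tube, then pass the eluate through again. This mainly improves concentration, so the whole yield fits into the library reaction.

On the practice blocks, compare one-hour and overnight digestion using alternating sections. A large gain points to incomplete lysis, while little change suggests that cellularity or pellet loss is limiting. If recovery remains poor, test an FFPE magnetic bead kit before committing the biopsies.

Keep your first eluates. Concentrating them and pooling with new DNA from the same block may get you over 50 ng. For cases still short, use a validated low-input FFPE library method, ideally with molecular barcodes, accepting lower sensitivity for rare variants. Cytology material or plasma testing can rescue exhausted cases, although negative plasma does not exclude a mutation.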